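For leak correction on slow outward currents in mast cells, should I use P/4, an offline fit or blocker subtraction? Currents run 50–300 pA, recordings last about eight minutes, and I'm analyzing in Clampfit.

Use an offline linear fit, and record with P/4 off so you keep the raw traces. With slow currents, P/4 takes up much of an eight-minute recording, adds noise and can subtract real current if the subpulses open channels.

Put a 50 to 100 ms step of 10 to 20 mV before each test pulse, in a range where nothing activates, and average a few if they're noisy. In Clampfit, measure the steady current at these subthreshold voltages, fit a straight line against voltage and subtract the extrapolated value at each test potential. Repeat this through the recording, because leak drifts. Rat mast cell lines such as RBL have a prominent inward rectifier, so avoid strongly negative voltages if you're using those with potassium present.

If activation is slow enough, cross-check by taking the end-of-pulse current minus the current just after the capacitive transient. This also removes instantaneous rectifying background, provided the channels close fully between pulses.

Blocker subtraction is better when the background is nonlinear and time dependent, but rundown between the paired traces contaminates it. I'd apply blocker once at the end to confirm identity. If these are proton currents, 100 µM zinc works, although strong depolarization partly overcomes it. Keep P/4 for fast kinetics.

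At +60 mV, a 2 GΩ seal passes 30 pA, so aim for 5 GΩ or better for your smallest currents.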